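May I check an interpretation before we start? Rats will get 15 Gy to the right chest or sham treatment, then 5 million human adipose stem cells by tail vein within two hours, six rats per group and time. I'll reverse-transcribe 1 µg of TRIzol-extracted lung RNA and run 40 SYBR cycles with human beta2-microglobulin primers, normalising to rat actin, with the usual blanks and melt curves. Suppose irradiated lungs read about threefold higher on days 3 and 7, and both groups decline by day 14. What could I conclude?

Human beta2-microglobulin RNA is a reasonable marker of surviving donor cells, because it is abundant and degrades quickly after cell death. The first question is whether the primers could instead amplify the vast excess of rat material. The human and rat sequences differ enough for specific priming, and an unrelated product would usually show in the melt curves. To explain the result, a rat product would have to mimic the human melt peak and supply much of the early signal. That is unlikely with species-selective primers. Uninjected rat lung would define the background better than water blanks, which matters mainly for weak day-14 readings.

A second possibility is more transcript per donor cell, since inflammation can induce beta2-microglobulin. Explaining the whole difference would require a sustained threefold induction. The cells arrive after irradiation, and the strongest candidate inducer, rat interferon-gamma, acts poorly on human receptors. Other cytokines, such as TNF, do cross species and could contribute, but are more likely to alter the ratio than create all of it.

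Finally, irradiation could shift rat actin through cell loss or infiltration. Actin would have to fall about threefold per microgram of RNA, or roughly 1.6 cycles, to account for the result. That is a large change for this transcript and would be visible in the raw values at fixed input.

With a clean human product and steady actin, the reasonable conclusion is that irradiated lungs contain about threefold more donor transcript on days 3 and 7, most likely reflecting more surviving human cells, whose presence wanes in both groups by day 14. The ratio is an approximate guide to relative cell abundance. Because intravenous cells lodge in the lung anyway, it does not separate active homing from better retention or survival, nor does it demonstrate lasting engraftment or repair.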